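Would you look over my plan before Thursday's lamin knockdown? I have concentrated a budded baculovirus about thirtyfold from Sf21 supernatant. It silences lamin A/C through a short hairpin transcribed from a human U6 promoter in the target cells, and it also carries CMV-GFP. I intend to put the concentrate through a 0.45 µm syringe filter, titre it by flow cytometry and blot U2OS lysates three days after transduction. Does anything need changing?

Your plan is sound, including the syringe filter. That step becomes a problem when concentrated baculovirus has to bring in ready-made, free protein beneath its envelope, because protein delivery can collapse while the titre holds up. Your hairpin is transcribed after the genome arrives, so you need only DNA delivery, which tolerates filtration.

Filter into a sterile tube, make aliquots and run your normal contamination check. Prepare a non-targeting hairpin virus in the same way.

Add serial dilutions of each to a known number of U2OS cells and score GFP the next day. Take the dilution at which a tenth of the cells are green. Multiplying the starting cell number by 0.1 and dividing by the millilitres of stock in that well gives transducing units per mL.

Try several doses, matching the two viruses by titre. On day three, blot for lamin A/C and a loading control, then choose the lowest dose that gives adequate knockdown with healthy cells. GFP is a suitable guide to delivery throughout.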